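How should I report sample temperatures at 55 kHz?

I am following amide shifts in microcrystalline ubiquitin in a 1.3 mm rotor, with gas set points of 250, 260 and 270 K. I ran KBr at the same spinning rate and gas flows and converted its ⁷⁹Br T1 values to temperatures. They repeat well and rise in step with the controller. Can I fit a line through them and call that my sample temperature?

Those numbers come from a friction-heated rotor and a relaxation time that changes only about 0.5% per kelvin near 300 K, so a 2% error becomes 4 K. T1 can sit some 10 K from the KBr shift thermometer and overstate a span by half, even while tracking the controller. Tracking proves nothing, because the heating offset can vary.

Before fitting, repeat your three settings as follows.

1. Record the ⁷⁹Br shift alongside T1. Correct for field drift and use T = T_ref − (δ − δ_ref)/0.025, with the reference taken at a known temperature under slow spinning. Shifts are in ppm and temperatures in kelvin.
2. Most importantly, run neat methanol in a sealed rotor. Its hydroxyl–methyl separation Δ gives T = 409.0 − 36.54Δ − 21.85Δ² from about 180 to 330 K.
3. Compare absolute values and spans separately. Adopt methanol if another method supports its span within 1–2 K, without averaging in the outlier. If none agree, report the range.

Experience differs between labs, so let this check decide for your probe.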